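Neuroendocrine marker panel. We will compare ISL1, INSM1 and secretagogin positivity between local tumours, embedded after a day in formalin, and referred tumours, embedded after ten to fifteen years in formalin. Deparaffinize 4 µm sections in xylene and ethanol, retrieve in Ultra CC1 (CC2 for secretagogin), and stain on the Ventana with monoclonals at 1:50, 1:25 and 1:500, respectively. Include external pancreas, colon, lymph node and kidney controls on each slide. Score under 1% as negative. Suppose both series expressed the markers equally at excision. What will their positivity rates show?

The comparison depends on whether retrieval recovers the same amount of antigen from both series. Formaldehyde forms adducts and cross-links that heat largely reverses after a day of fixation, and many antigens tolerate several weeks. Ten to fifteen years, however, is roughly 3,500 to 5,500 times the local exposure. Cross-linking becomes much harder to reverse, and ageing formalin can acidify and damage proteins. Routine CC1 or CC2 retrieval is unlikely to compensate fully.

The 1% threshold offers some protection, since a diffusely and strongly positive tumour can lose much of its signal and still count. Weak or focal tumours have little such margin, and after a decade even strong staining may disappear. Each monoclonal depends on a single epitope, so losses will differ between markers. The nuclear transcription factors ISL1 and INSM1 are plausibly more vulnerable than abundant secretagogin, although the order cannot be established without testing these clones.

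The external controls will not reveal this loss. Assuming routine fixation, they will stain properly beside a falsely negative tumour, because they share its staining run but not its years in formalin.

The referred tumours will therefore most likely show lower positivity rates and weaker, patchier staining despite equal expression at excision, possibly with near-complete loss of a marker. The difference would be a fixation artefact, and it cannot be adjusted away because source and fixation time coincide completely. The best remedy is to obtain blocks embedded at the original surgery. Failing that, stronger retrieval can be tried on the long-fixed tissue, with normal islets or mucosal neuroendocrine cells in the same specimen serving as internal controls. Negatives without a positive internal control should be recorded as uninterpretable, and the referred rates reported separately as minimum estimates.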